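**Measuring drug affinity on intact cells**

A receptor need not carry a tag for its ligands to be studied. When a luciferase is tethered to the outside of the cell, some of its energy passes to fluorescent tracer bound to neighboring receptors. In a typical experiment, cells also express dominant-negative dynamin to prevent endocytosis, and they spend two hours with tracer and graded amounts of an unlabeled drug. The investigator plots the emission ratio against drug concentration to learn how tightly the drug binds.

This ratio depends on both occupancy and surface receptor density. Blocking endocytosis leaves delivery to the surface running, so it cannot guarantee a sound room-temperature assay. At β2-adrenergic receptors, small amounts of the inverse agonist ICI118,551 lift the signal above that of tracer alone, spoiling a sigmoid fit. Extra surface receptor is a possible, unproven cause.

Carry out the two-hour incubation on ice and read promptly to recover a normal curve. Because the effect is documented only for this pair, compare chilled and room-temperature plates for others, choosing ice if it removes a rise.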